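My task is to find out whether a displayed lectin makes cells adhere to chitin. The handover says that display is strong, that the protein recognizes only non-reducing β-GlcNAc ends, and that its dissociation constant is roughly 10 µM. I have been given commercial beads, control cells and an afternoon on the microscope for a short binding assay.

I would like to trust avidity, but that requires several reachable ligands under one cell. Long chitin chains provide one suitable end apiece, possibly hidden in crystalline material, so a negative on stock beads would tell me little. I will first digest a portion partway with chitinase, making fresh ends without destroying the beads, and wash off the soluble products. Both cell types will go onto digested and stock beads. Buried ends are an inferred explanation, but attachment confined to displaying cells on digested beads would show that the surface was the obstacle.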